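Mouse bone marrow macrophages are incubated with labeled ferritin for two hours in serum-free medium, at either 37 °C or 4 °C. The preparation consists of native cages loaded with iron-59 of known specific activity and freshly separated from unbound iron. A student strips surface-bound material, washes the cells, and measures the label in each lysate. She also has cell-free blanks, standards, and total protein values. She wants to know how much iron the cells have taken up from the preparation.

Question 1. When can following labeled ferritin give a misleading negative?

Answer. Trouble can arise when a few protein tags, such as GFP, stand in for thousands of iron atoms, or when a surface tag obstructs binding. Iron delivery is then better tested by rescuing iron-starved cells that traffic normally, with transferrin and free iron excluded.

Question 2. Does that concern apply to her measurement?

Answer. It does not, because her label is the iron itself. Counts scale with iron however many atoms share a cage, and the native protein has no attached group to interfere with binding. She can use the ordinary uptake calculation without adding a rescue experiment.

Question 3. How should she calculate and report the result?

Answer. She should subtract the blank, divide by the counts per picomole of iron in standards counted alongside, and normalize to cell protein. Subtracting the 4 °C value from the 37 °C value estimates temperature-dependent uptake. She should report picomoles per milligram over two hours, with variation across independent cultures. Background-level counts would mean that uptake was below her calculated detection limit.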